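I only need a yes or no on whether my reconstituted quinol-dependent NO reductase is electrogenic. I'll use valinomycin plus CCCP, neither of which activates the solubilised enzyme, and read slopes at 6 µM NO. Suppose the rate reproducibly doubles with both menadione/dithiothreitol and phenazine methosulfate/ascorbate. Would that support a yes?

Best answer: People will ask whether the donor makes the gradient, but agreement between two donor systems addresses that.

Your design does resemble a familiar trap, in which a compound's side action gets counted with its main one. A CDK4 inhibitor can seem weaker on proliferation markers at high doses, probably because it hits related enzymes. In your assay, valinomycin can directly slow the reductase and conceal stimulation. That is why a ratio near 1 calls for inhibition tests in detergent and a harmless protonophore alone.

To change your answer, though, inhibition would have to erase the increase. It may well occur, but it cannot create a doubling, and the true ratio would only be larger. Run the assay as planned, and report a doubling as support for electrogenicity.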